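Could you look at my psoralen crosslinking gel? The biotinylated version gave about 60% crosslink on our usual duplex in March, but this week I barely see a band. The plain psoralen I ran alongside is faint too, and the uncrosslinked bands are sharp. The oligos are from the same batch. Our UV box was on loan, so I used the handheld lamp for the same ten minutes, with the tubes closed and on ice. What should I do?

The lamp is the likeliest culprit, since both psoralens failed together. Handhelds often deliver much less UVA than a box.

1. Check that it's set to 365 nm, because 254 nm reverses psoralen crosslinks.
2. Open the tubes, or spot the samples on Parafilm over ice, and put the lamp 1 to 2 cm directly above them.
3. Run 10, 30 and 60 minutes with both psoralens and a dark control, wearing UV eye protection.

If yield climbs with time, you just need more dose. With a UVA meter, you can later match the lamp to the box. If it stays faint, repeat in the box or under a 365 nm LED, with fresh psoralen and reannealed duplex in your March buffer.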